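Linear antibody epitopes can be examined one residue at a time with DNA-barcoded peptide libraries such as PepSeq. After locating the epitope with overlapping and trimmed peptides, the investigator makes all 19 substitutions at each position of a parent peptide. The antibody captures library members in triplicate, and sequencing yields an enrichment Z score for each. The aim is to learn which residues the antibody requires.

Interpretation should begin in the flanks, because changes there cannot be assumed neutral. Expect a lone cysteine to reduce enrichment at any position, rather than raise it through bivalent dimers. Other flanking substitutions may shift Z substantially upward or downward, with no consistent trend by amino acid. Treating every decrease as a lost contact therefore exaggerates the epitope.

Group the flanking variants by the residue introduced and compare each group with the wild-type range. Divide each flanking cysteine variant's Z by wild-type Z, and take the median to estimate the cysteine penalty. The spread of the other groups shows what context alone can do.

Next, call a position critical only if most replacements abolish binding. For a strongly enriched parent, a working rule is mean Z below 5 for at least 12 of the 19. Check these calls against the trimmed boundaries, and never base one on cysteine alone.

The cysteine expectation rests on limited evidence, and its mechanism is untested. It is not established for reducing conditions, cysteine-containing parents, folded proteins or other platforms.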